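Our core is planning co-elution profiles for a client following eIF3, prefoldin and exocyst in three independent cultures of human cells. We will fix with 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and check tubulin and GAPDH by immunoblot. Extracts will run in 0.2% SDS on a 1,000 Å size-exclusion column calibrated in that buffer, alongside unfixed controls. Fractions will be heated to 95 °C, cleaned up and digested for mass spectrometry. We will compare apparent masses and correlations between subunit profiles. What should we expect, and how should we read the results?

In SDS, subunits should stay together only where formaldehyde has linked them. Unfixed extracts should therefore give separate subunit peaks, while fixed extracts should show partners moving into shared, earlier fractions. I would expect eIF3 and exocyst, each roughly 700 to 800 kDa, to elute well ahead of prefoldin at about 100 kDa. Crosslinking will be incomplete, so broad peaks, subcomplexes and leftover monomers are likely, especially for loosely attached subunits such as eIF3j.

Six percent formaldehyde raises the risk of insoluble networks or indiscriminate linking. However, its reach is short and favors close contacts, and your immunoblots should expose gross overfixation as lost signal or material stuck in the wells, instead of tubulin dimers and GAPDH oligomers. Those proteins cannot guarantee recovery of exocyst, which is the least abundant target and the one I am least sure of, but the unfixed runs provide that comparison. Premature reversal should be slight at 37 °C, with the 95 °C step coming only after separation. Some peptides will remain modified, which should cost sensitivity more than it shifts peaks.

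The wide pores suit large, SDS-coated assemblies, although anything at the void will correlate regardless of its partners. Even with calibration in the same buffer, crosslinked species cannot unfold like linear standards, so their apparent masses will not establish stoichiometry. Likewise, eIF3 and exocyst may overlap simply because they are similar in size.

Go ahead as planned. Read a resolved peak shared by several known subunits, shifted earlier by fixation and reproduced across the three cultures, as good evidence that they were associated in the cells. Report the masses as approximate, and treat a subunit that stays monomeric as not captured, since it may have been bound without forming a crosslink.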